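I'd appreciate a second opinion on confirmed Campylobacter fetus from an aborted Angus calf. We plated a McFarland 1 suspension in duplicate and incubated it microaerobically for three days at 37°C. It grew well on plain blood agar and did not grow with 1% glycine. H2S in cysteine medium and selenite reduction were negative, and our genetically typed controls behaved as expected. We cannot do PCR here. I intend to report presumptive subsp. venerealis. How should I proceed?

Go ahead with that identification. The 1% plate misleads when growth on it is taken as proof of subsp. *fetus*, because some *venerealis* strains, notably biovar intermedius, tolerate up to 1.1%. Such an isolate needs several concentrations and must grow above 1.1% to be called *fetus*.

Yours was already inhibited at 1%, so stronger plates would add nothing. Its growth on plain agar shows that the inoculum was viable, and the controls support your medium. The two negative reactions fit the classical form, since intermedius and *fetus* are normally positive in both.

Write "presumptive *C. fetus* subsp. *venerealis*, classical type," and state that you tested 0 and 1% glycine, giving the H2S and selenite findings too. Forward the culture to a reference laboratory for genetic confirmation, as you would any biochemical identification of this subspecies. Tell the submitting veterinarian now, and follow your local notification rules for suspected bovine genital campylobacteriosis.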